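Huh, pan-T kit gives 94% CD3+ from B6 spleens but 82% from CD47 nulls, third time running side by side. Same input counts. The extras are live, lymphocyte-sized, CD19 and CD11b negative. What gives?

My best bet is immature NK cells. Many pan-T cocktails remove NK cells through CD49b, CD11b and B220, so immature ones lacking all three slip through, and CD47 null spleens can contain more of them. Next would be extra erythropoiesis: early precursors are lymphocyte-sized, survive ACK and carry too little Ter119 for good removal, while Ter119-positive erythroblasts can overwhelm the reagents.

To confirm, Fc-block and stain the input and enriched fractions from both genotypes for viability, CD3, CD4, CD8, NK1.1 and CD122, plus CD45, CD71, Ter119 and c-Kit. DX5 would miss these NK cells.

If the extras are NK1.1-positive, try adding biotinylated anti-NK1.1, provided your kit captures biotin. This also removes NKT cells and spares NK1.1-negative, CD122-positive precursors. If they're CD71-high, CD45-dim and Ter119-low, add anti-CD71 instead. Titrate from about 0.5 µg per ten million cells, and include anti-c-Kit if many are c-Kit-positive. Activated T cells also express CD71, so check recovery if you need those. If they're Ter119-bright, use 1.5 to 2 times the cocktail and beads, or repeat the magnetic step. Treat both genotypes identically and recheck purity.

Failing that, sort CD4-positive and CD8-positive cells, since CD90.2 selection can retain NK cells. Meanwhile, normalize assays to actual CD3 counts, and be wary of bulk RNA, protein or proliferation comparisons, where 18% versus 6% contamination could masquerade as a T cell phenotype. NK cells, especially null ones, can also divide in anti-CD3/CD28 cultures, so restain at harvest and read dye dilution within NK1.1-negative CD4 and CD8 cells.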